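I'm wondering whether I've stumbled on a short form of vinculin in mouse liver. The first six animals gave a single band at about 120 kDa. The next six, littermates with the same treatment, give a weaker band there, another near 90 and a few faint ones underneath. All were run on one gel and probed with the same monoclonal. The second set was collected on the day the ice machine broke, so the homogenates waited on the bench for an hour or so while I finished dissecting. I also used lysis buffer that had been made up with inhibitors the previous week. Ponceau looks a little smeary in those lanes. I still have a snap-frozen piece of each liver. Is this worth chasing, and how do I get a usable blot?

This is almost certainly proteolysis, and I wouldn't chase it as a new form. The extra bands track with the warm homogenates, and the smeary Ponceau suggests that other proteins suffered too. Vinculin also has a protease-sensitive hinge, and cutting there releases a stable head fragment of about 90 kDa. The hour on the bench is the main culprit, with the old buffer contributing, especially if it relied on PMSF, which lasts hours at most in water.

Those lysates can't be rescued, but your frozen pieces should give you a good blot.

1. Re-extract all twelve livers together so that they are comparable. Keep the tissue on dry ice and chip off 20 to 30 mg without thawing it, saving the rest.

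2. Add protease inhibitor cocktail, 1 mM PMSF and 2 to 5 mM EDTA to cold RIPA just before use. The EDTA blocks calpains, which many cocktails cover incompletely.

3. Homogenize each piece straight from frozen in about 20 µL of buffer per mg, and put it on ice before starting the next.

4. After 15 to 20 minutes on ice, spin at about 14,000 g for 15 minutes at 4 °C. Collect the supernatant from beneath the fat layer.

5. Set some aside for a BCA assay, and immediately heat the rest in reducing sample buffer at 95 °C for five minutes. Store aliquots at −80 °C.

6. Run 15 to 20 µg per lane on an 8% or gradient gel, with one old, degraded lysate alongside.

If the new extracts all give a single 120 kDa band, you have your answer. If the second six still show fragments, those pieces may have sat warm before freezing. Try grinding them under liquid nitrogen and lysing directly in hot 2% SDS buffer. A band that survives this could still have formed before freezing, so I'd only pursue it if it appeared in new, promptly frozen livers.

Don't quantify other targets from the warm lysates either.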